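A pass mark designed for ordinary cases tends to fail genuine cases of one particular kind.

Nanopore methylation pipelines discard uncertain readings, then drop DNA sites with too few left. Overall coverage barely changes, yet many promoter sites disappear, probably because they are ambiguous in nearly every read. The remainder may overstate methylation.

Electrophysiologists often accept a proton current only if it is sizable and reverses direction at the expected voltage. In tiny immune cells from mouse tumours, currents are faint and leak shifts the apparent reversal, so many valid recordings would probably fail. Both filters mistake "hard to measure" for "absent".

Exercise.

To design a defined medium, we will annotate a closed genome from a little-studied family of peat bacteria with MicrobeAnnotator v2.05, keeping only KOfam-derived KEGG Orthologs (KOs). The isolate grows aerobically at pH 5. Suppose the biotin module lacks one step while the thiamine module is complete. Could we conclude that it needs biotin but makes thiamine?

Solution. Bit score thresholds are the pass mark here, and divergent enzymes correspond to the ambiguous sites and faint currents. A real biotin enzyme could fall short, suggesting a requirement that does not exist.

The analogy misses a software fact that also undermines the thiamine claim. This version accepts any hit to a profile without a threshold, whatever its score or e-value.

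Remove those KOs, or restore only hits reaching the lowest score among the profile's own source sequences. Then, for each unannotated protein, collect unfiltered hits with e-values of at most 1e-5 and at least half the threshold score. Assign a KO only if all agree, and recalculate both modules before predicting either requirement.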